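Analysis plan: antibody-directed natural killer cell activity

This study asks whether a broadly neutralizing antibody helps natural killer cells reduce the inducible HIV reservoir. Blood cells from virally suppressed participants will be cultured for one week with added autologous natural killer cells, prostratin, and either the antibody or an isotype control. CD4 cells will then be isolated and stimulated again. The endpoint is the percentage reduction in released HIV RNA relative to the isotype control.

Prostratin, a PKC agonist, precedes the readout stimulation and may itself depress that response, concealing an antibody effect despite the isotype control. Because supporting evidence is scant, we will check every participant using vehicle and prostratin-only arms, otherwise handled identically. Participants will be flagged when their prostratin-to-vehicle RNA ratio shows a decline beyond replicate variability, with the threshold locked before antibody data are examined. The endpoint will be reported overall and by flag status, without exclusions. Null results in flagged participants will be classified as inconclusive about killing.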